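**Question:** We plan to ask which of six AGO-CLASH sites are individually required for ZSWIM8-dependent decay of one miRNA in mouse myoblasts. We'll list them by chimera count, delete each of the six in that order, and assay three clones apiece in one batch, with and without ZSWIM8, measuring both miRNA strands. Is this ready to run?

**Best answer:** Your list uses a prerequisite, binding, to order candidates for a function, and prerequisites can be met while the function fails. Retroviral cores, for example, can stay intact in a tube while making little DNA. In mammalian CLASH, abundant sites can outrank true triggers, probably because decay usually needs extensive 3′ pairing too. Labs report mixed results, so anyone shortlisting should filter on pairing and conservation, rank by 3′-region binding energy, and check that ranking against known triggers.

But a poor ranking only hurts when it decides what gets tested or believed. You will delete all six sites and judge each on the miRNA itself. The least abundant may well be the one that matters, and you would find that in any order. Run it as written.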